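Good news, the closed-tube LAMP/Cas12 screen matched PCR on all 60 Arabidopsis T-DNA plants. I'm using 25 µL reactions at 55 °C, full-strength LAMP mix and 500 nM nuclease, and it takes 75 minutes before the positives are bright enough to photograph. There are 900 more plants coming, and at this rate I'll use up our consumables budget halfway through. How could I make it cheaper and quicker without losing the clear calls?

I'd drop to 10 µL reactions and try about 100 nM nuclease. The smaller volume alone cuts reagent use by 60%, enough to cover your shortfall. Less nuclease may also be quicker, because at 500 nM it can cut early amplicons before LAMP gets going.

Run one plate with 50, 100, 250 and 500 nM nuclease, scaling the guide with it and keeping the reporter constant. Use a hemizygous plant, a wild type and a blank in triplicate, and photograph at 30, 45, 60 and 75 minutes with fixed exposure. Keep the extract at the same fraction of the reaction, and seal well or overlay with mineral oil.

Then try the best concentration at 58 and 60 °C if your nuclease is thermophilic, since 55 °C is slow for LAMP. If it is already near its heat limit, try 46, 49 and 52 °C instead, judging by time to a clear photograph. Cooler may be quicker, because it preserves the nuclease and detection needs little amplicon. Add loop primers at 0.4 to 0.8 µM if you don't already use them. If positives appear early but look faint, double the reporter, then try less primer and polymerase, which can suppress cleavage. Keep the buffer, magnesium and dNTPs at full strength.

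Recheck the winner on about 20 of your 60 plants, including wild types and the weakest positives, and go up to 15 µL if calls become erratic. Keep all three controls on each plate, and confirm the plants you keep by PCR, since an insert-only test won't distinguish hemizygotes from homozygotes.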